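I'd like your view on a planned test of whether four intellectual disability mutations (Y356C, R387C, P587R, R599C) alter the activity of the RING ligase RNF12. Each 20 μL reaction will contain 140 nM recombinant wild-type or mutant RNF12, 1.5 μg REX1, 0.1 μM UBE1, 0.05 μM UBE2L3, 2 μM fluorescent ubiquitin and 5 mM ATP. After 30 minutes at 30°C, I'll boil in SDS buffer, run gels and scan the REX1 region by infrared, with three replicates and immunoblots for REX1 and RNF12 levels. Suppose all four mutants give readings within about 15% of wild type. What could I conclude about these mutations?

The detail that stands out is UBE2L3 (UbcH7) as your E2. A RING ligase does not form its own covalent intermediate with ubiquitin. It holds the loaded E2 and stimulates direct transfer to a lysine on the substrate. UBE2L3 has essentially no reactivity towards lysine and instead passes ubiquitin to cysteine, which is why it works with HECT and RBR ligases. It can bind some RING domains, but binding alone does not produce transfer.

If you were choosing among productive E2s, the choice might only shift the size of a mutant's defect. Here it is likely to remove the activity you want to measure. I would expect even wild-type RNF12 to put little or no ubiquitin on REX1, leaving the scan to report background, such as gel fluorescence or ligase-independent ubiquitin adducts. A completely inactive mutant could then easily read within 15% of wild type. Replicates would reproduce that background, and the immunoblots would confirm that the proteins were present without establishing that the reaction worked.

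You could therefore conclude nothing about whether these mutations alter activity. That includes P587R and R599C, which lie in the RING domain, where a catalytic defect is especially plausible.

Replace UBE2L3 with a lysine-reactive E2 such as UBE2D1 (UbcH5a). First confirm that wild-type RNF12 produces a ladder of ubiquitinated REX1 well above reactions lacking RNF12 or ATP, and include a RING-inactivated variant to define the floor. A reaction without REX1 will help distinguish substrate modification from RNF12 autoubiquitination in the same part of the gel. Then run a short time course and compare the mutants while product is still accumulating linearly. If they still match wild type, you could say that they have little effect on REX1 ubiquitination under those conditions.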